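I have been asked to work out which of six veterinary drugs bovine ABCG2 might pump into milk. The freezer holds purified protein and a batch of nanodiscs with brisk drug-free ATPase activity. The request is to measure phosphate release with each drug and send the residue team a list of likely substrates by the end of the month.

My first impulse is to list whatever stimulates, but that could discard a drug that really reaches milk. The rate averages empty and loaded cycles, and with empty cycling this brisk, carrying cargo may be the slower option.

Human ABCG2 is my warning. It transports topotecan, which speeds hydrolysis in liposomes yet slows it in nanodiscs, probably by delaying closure of the nucleotide-binding domains. The smaller estrone-3-sulfate speeds up both, so fast discs still have room to rise. I don't know whether the cow protein follows suit, and molecular size is too poorly tested to guide me.

I will run all six at 50 µM beside vehicle, a known stimulator and a known inhibitor, on one batch. Anything that moves the rate either way gets a titration and a repeat in fresh discs. Then I will make proteoliposomes and compare absolute rates alongside fold changes.

The final list has to come from ATP-dependent uptake of each drug into vesicles. Until then, those that lower hydrolysis remain candidates.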